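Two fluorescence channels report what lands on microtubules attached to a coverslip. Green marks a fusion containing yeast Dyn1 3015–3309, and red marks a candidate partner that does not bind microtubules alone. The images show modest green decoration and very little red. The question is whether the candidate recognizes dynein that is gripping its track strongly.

Rebuild the bait by grafting Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, without flexible linkers.

To see why, write red signal as proportional to occupancy times partner recruited per bound fusion. At free fusion concentration F, occupancy is F/(Kd + F). The 3015 boundary puts the stalk helices in their weak alignment, raising Kd roughly tenfold, though that factor is imprecise. This conformation can also reduce recruitment per fusion. Increasing F repairs only occupancy. Therefore, verify the graft's tighter binding, then compare both constructs' red signals at matched green intensity.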